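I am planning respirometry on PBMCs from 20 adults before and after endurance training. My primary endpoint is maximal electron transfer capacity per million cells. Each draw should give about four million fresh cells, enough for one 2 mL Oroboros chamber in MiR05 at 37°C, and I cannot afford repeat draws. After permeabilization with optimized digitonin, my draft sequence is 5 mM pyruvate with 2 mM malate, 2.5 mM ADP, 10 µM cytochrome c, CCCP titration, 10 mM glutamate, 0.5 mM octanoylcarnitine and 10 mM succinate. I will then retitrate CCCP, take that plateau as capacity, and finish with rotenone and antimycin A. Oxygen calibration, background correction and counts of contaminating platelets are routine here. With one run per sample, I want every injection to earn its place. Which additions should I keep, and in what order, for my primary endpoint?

The plateau I care about comes at the very end of this draft, after the cells have sat uncoupled through three substrate additions and a second titration. The first titration only gives me capacity on pyruvate and malate, which is not my endpoint. It also commits me to a CCCP dose that I cannot take back. If I overshoot, succinate may not restore the full rate, and retitrating can only add more. Worse, if training changes respiration on pyruvate, the pre and post samples could reach the final plateau with different CCCP histories. Part of my training effect could then come from the protocol. A single titration with all substrates present avoids most of that risk and gives a larger signal on which to judge each step.

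Pyruvate, malate and succinate stay, because the maximum needs electrons entering through both complexes I and II. Glutamate is quick and protects against a limit at pyruvate dehydrogenase, whose activity could vary between visits. Octanoylcarnitine is harder to defend. Training may improve fat oxidation, but with both main routes already feeding the quinone pool, I expect any increment to be near the noise with four million cells. It costs time and could be mildly inhibitory. I am only moderately sure it adds nothing, so I will define the endpoint by the substrates used.

ADP is not strictly needed for uncoupled flux, but it supports dehydrogenase activity and gives me a coupled rate that the CCCP plateau should at least match. Cytochrome c also earns its place, since isolations months apart may damage outer membranes unequally, and replacing it keeps that from looking like a change in capacity. Platelet carryover and instrument drift are already covered. A separate rotenone plateau would only give succinate capacity, whereas residual oxygen consumption matters directly at these low fluxes.

After digitonin, I will add pyruvate with malate, ADP, cytochrome c, glutamate and succinate, then titrate CCCP once in small steps until flux stops rising. Rotenone and antimycin A will go in together, and I will subtract that residual from the highest stable rate. The early titration and octanoylcarnitine are out. I am fairly confident that this shorter run gives the more dependable paired measurement.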